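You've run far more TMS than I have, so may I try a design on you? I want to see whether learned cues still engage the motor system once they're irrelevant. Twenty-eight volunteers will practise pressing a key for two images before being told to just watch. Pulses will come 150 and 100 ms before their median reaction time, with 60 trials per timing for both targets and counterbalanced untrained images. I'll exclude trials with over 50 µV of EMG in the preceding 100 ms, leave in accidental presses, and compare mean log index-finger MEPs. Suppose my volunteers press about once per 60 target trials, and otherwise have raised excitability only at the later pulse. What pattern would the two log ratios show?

You'd see a target-to-untrained log ratio near zero at 150 ms before median reaction time, and a positive one at 100 ms.

My first thought is about those accidental presses, since an MEP grows just before a movement, and they'd fall mainly on target trials. Could they manufacture an effect at the early pulse? You'd have about one among the 60 trials at each timing. Say, as a rough guess, that it triples that MEP. The natural log of three is 1.1, and dividing by 60 adds about 0.02 to the mean, or 2%. Even a tenfold MEP would add only about 4%. To fake a 20% rise with tripled MEPs, you'd need around ten presses per 60 trials. Your EMG rule also removes any in which the muscle is already clearly active, so the real contribution should be smaller still.

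So I'm happy leaving them in. The early ratio stays essentially flat, and the later one reflects the raised excitability on trials where people really do just watch.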